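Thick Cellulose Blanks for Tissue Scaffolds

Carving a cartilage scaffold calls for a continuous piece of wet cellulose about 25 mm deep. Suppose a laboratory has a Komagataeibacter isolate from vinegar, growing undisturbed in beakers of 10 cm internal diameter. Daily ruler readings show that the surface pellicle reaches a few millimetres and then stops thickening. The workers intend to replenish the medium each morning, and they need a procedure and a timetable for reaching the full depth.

Anchor the first pellicle in a fixed mesh before any feeding begins. A floating pellicle gains weight, and additions as shallow as 1 mm can submerge it. A new one then develops at the surface, so feeding alone tends to build a pile of unbonded sheets that cannot be carved.

Select woven stainless steel with an aperture near 1 mm. Attachment depends on cellulose growing into the openings. Fine mesh of about 0.2 mm looks easier to peel, but the pellicle only lies on it. Coarse mesh of 2 mm becomes so firmly embedded that more product is lost at harvest.

Suspend the sterilised mesh from the rim so that it is level and cannot shift, leaving more than 25 mm of headspace. Pour in inoculated medium until the meniscus sits at the mesh. Hestrin-Schramm medium at about 28 °C is a suitable starting point.

Once a pellicle has formed within the openings, feed from above:

Daily volume (mL) = 0.1 × internal cross-sectional area (cm²).

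These beakers therefore take about 7.9 mL. Keep the mesh in its original position as the cellulose grows upward. Record thickness daily, expecting a little under 1 mm per day, or about a month for this blank. If liquid appears between layers, inspect the attachment first, and reduce the feed if medium continues to pool.

To harvest, peel off the pellicle, wash it and cut it vertically. Bonded laminations are normal, whereas layers that slide apart mean failure. An identically fed beaker without mesh will show what the anchor contributes. Expect the dried material to be less dense than conventional static cellulose.

These settings come from limited experience with one strain, and the aperture guidance is qualitative. With a new isolate, try apertures and feeds on either side, scoring attachment, delamination and residue on the mesh. Whether much smaller feeds could remove the need for mesh is unknown.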